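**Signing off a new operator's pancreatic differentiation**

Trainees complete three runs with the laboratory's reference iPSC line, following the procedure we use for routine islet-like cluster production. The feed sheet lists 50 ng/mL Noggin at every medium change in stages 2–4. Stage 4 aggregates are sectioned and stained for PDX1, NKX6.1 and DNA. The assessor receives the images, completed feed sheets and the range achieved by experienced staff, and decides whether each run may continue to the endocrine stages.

Double-positive nuclei appear as endoderm acquires pancreatic identity, switching on PDX1 and then NKX6.1. When this happens without a BMP inhibitor, the same nuclei can also express the intestinal factor CDX2, and counting them overstates the usable progenitors. Our established procedure supplies Noggin throughout that period, so assess these runs with the standard two-marker score.

1. Review the feed sheets as usual, because the staff range applies only to runs made according to the procedure.
2. Set thresholds on definitive endoderm sections stained in the same session, so that background is not scored as signal.
3. Sample several aggregates, including centers and edges, because differentiation can vary with position.
4. Divide PDX1+/NKX6.1+ nuclei by all nuclei and compare the result with the staff range. No additional marker is needed, since the line and recipe are unchanged and known to be productive.
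5. Advance runs that fall within range, and enter their final C-peptide+/NKX6.1+ yield in the training record, because sign-off also covers the trainee's handling of the later stages.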